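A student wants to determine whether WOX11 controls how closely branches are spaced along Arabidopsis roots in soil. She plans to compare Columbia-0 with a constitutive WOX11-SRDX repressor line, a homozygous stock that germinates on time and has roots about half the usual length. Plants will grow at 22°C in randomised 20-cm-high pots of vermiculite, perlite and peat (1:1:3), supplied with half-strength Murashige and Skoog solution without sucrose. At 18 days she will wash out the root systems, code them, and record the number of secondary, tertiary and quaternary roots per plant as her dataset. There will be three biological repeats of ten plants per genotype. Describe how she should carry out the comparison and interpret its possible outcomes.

Let's draw two roots with invented numbers. Columbia-0 is 16 cm long with 32 branches, and the repressor line is 8 cm long with 16. The count has halved, yet both carry two branches per centimetre. We already know that her line has roots about half the usual length, so length alone could produce a twofold difference with no change in spacing. The problem compounds at higher orders, because fewer, shorter secondaries offer much less root to bear tertiaries. Timely germination excludes a late start, but we still lack the denominator.

So we need lengths from the same plants. She should wash gently, spread and scan the coded root systems, and record each parent root's length and branch positions, noting broken roots and any that reached the pot bottom. We also have to allow for the unbranched region behind the tip, which may occupy a different share of a short root. Distances between neighbouring branches, or branches per centimetre of branched zone, deal with that. We compare secondaries along the primary, tertiaries along secondaries and so on, summarizing by plant within each repeat.

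Then we ask what the genotype tells us. Constitutive WOX11-SRDX can repress targets shared with related factors, including in cells that normally lack WOX11. A spacing change would implicate those targets, but assigning it to native WOX11 would need support from a loss-of-function line such as wox11 or wox11 wox12.

As planned, she will probably find fewer roots in the repressor line and be unable to say anything about spacing, so she should make spacing her main measurement. If counts fall but intervals match, we have a smaller root system with no evidence of altered spacing. Longer intervals would support a role for WOX11-regulated genes in promoting closely spaced emerged branches. Shorter intervals would mean more crowded branches, possibly just because cells elongate less, which cell lengths would help resolve.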